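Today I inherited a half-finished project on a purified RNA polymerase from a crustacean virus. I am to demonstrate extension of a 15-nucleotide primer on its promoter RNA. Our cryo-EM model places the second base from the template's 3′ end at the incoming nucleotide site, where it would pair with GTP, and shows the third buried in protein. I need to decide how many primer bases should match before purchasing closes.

More matches look safer, but this template appears pinned in place. I'll use two, ending opposite the base in the incoming nucleotide site. A third could permit weak extension without GTP and none with it, probably because GTP outcompetes the misplaced primer end. I might see no unprimed RNA to warn me.

Evidence across enzymes is lacking, so I'll compare both overlaps without GTP, if extension is possible, then with GTP, then with all four NTPs. A band that disappears means I should shorten the overlap. Only success in the complete mix counts.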